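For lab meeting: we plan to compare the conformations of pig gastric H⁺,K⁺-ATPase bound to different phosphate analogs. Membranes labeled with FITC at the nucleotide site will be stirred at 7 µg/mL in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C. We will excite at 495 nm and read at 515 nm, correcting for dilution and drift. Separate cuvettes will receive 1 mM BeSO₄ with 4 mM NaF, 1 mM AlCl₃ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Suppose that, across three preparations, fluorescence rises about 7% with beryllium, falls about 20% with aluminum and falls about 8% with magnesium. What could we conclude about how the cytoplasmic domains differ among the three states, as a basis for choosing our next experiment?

The tempting reading is three different domain arrangements, since beryllium, aluminum and magnesium fluorides mimic the E2P ground, transition and product states. However, FITC reports only its local environment, and the additions could affect the dye without moving the protein.

Dilution and drift are already corrected. FITC blocks ATP binding, but these analogs need no ATP. The salts do not absorb appreciably at 495 nm, and membrane scattering should be small at 7 µg/mL. Magnesium fluoride could slowly precipitate, though, which matters with only 20 nm between excitation and emission.

Acidification is harder to exclude. Fluorescein has a pKa near 6.4, so its bright dianion fraction at pH 7.0 is 1/(1 + 10^(6.4 − 7.0)) = 0.80. At pH 6.65, it is 1/(1 + 10^(6.4 − 6.65)) = 0.64. The relative loss, 1 − 0.64/0.80 = 20%, is comparable to the entire aluminum response, although the bound dye's pKa may differ.

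Hydrolysis of 1 mM AlCl₃ can release up to three protons per aluminum. Fluoride complexation should suppress much of this, but the buffer strength, stock acidity and mixing order are unstated. Acidification cannot readily explain the beryllium rise, making that the most credible conformational signal. Agreement across three preparations does not settle the matter, because a chemical effect would also reproduce.

The defensible reading, held with moderate confidence, is that the probe's environment in the beryllium state differs from that in the other two. The data would not establish domain opening or closure, or that the aluminum and magnesium states differ. The next experiment should repeat the additions with pH measured in the cuvette and held at 7.0, alongside denatured labeled membranes to reveal direct optical effects. The beryllium rise will probably survive, while the sizes of the two decreases should guide structural work only if they persist and require native enzyme.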